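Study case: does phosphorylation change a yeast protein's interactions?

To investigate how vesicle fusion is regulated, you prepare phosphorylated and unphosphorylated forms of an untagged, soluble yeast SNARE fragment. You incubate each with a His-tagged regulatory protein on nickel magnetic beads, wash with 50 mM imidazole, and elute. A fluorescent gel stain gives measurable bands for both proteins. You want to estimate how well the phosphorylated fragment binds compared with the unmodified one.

Compare background-subtracted fragment recovery at a fixed input of regulator, and keep the recovered regulator as a separate measurement.

**Question 1. How do you obtain that comparison?**

Give every binding reaction the same regulator input, bead volume and washes, and load the same fraction of each eluate. Test several fragment doses, each with a matching tube that lacks regulator, and include regulator with no fragment. Read both proteins in pmol from their own standards on the same gel. For each form, bound fragment equals recovery with regulator minus recovery without it. At each dose, relative binding equals bound phosphorylated fragment divided by bound unmodified fragment. Repeat the whole experiment independently.

**Question 2. Why might dividing by the regulator band understate the effect of phosphorylation?**

That calculation assumes that regulator losses have nothing to do with binding. In stringent imidazole, however, a tagged protein may stay on the beads better when its partner is bound. The stronger binder is then divided by a larger number.

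Suppose, purely for illustration, that the unmodified form gave 10 pmol of bound fragment with 15 pmol of regulator, and the phosphorylated form gave 2 pmol with 5 pmol. Direct comparison gives 2/10, or 20%. Dividing first gives (2/5)/(10/15), or 60%. Much of the difference has disappeared into the denominator.

**Question 3. How do you tell whether this affects your experiment, and what can you conclude?**

Plot regulator recovery for every condition beside the no-fragment control, since nobody knows how common the effect is. Random scatter around that control permits normalization. A reproducible dependence on dose or phosphorylation rules it out, and an increase with only one form supports binding by that form. Work out both versions of the result to see how far they diverge. Your estimate is semiquantitative because it combines complex formation with retention. Check it by capturing the fragment through biotin, remembering that another format may give an effect of a different size.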